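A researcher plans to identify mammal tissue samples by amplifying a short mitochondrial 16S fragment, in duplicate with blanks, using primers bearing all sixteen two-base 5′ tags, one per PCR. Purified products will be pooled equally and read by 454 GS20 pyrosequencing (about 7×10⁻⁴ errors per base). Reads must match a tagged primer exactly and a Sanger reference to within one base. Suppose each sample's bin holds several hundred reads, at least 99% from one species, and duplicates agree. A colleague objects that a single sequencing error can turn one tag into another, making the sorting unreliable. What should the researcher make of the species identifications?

The researcher should accept the species identifications. The colleague is right that one error can convert a tag into another, but this happens far too rarely to change which species dominates a bin.

Because all sixteen two-base tags are in use, any substitution within a tag produces another valid tag, and requiring an exact match will not catch it. The question is how often that occurs. With two bases and about 7×10⁻⁴ errors per base, roughly 1.4×10⁻³ of reads, or one in 700, will have a tag error. This is a generous estimate of misassignment, since many pyrosequencing errors are insertions or deletions, which will often spoil the match to the tagged primer and cause the read to be discarded.

Equal pooling means that each bin receives about as many stray reads as it loses, with no very abundant product to swamp a scarce one. A bin of 500 reads would therefore contain roughly one misassigned read or fewer. Even if the error rate at the tag were ten times the average, only about seven of those 500 would be strays. Overturning an identification would take hundreds of misplaced reads, all from the same wrong species.

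The results fit this arithmetic. At least 99% of each bin comes from one species, the reads match a Sanger reference to within one base, and duplicate PCRs carrying different tags give the same answer. Unreliable sorting would instead produce mixed bins and disagreement between duplicates.

Tag errors would matter if the aim were to detect a trace species from one or two reads, so the occasional minority read should not be treated as evidence of a mixed sample. For identifying the source of each tissue, the dominant species in its bin is a sound answer.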